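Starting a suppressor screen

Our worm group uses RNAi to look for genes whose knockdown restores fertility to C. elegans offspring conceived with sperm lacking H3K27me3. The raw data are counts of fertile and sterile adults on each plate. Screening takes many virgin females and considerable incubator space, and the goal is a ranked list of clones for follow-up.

1. Use mes-3/+; fem-2(ts) mothers feminized at 24 °C, then mate and rear at 15 °C. Sterility reportedly needs both maternal mutations, so convenient fog-2 females could leave nothing to suppress.
2. Before ranking clones, confirm on empty-vector plates that mes-3 homozygous fathers give mostly sterile offspring and heterozygous fathers give few.
3. If both crosses are fertile, investigate mothers and temperatures first, because a zygotic mes-3 copy protects only modestly.
4. Test substitutions beside this cross, since evidence for the background requirement is thin.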